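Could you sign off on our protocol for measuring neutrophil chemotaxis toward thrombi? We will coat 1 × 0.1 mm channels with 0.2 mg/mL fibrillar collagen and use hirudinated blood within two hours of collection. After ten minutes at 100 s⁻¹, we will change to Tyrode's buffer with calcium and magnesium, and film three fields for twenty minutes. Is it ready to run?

You build the source under one condition and measure the response under another. A signal that needs constant renewal may not survive such a change, however intact its source looks.

Thrombi probably keep releasing attractants only while fresh platelets join them. Your Tyrode's step ends that supply just as filming begins, so healthy donors could appear to have defective chemotaxis.

Please drop that step before running. Washing out blood slows neutrophils and abolishes their upstream preference, even with calcium and magnesium present. Label the blood itself with 1 µM DiOC6 and 2 µg/mL Hoechst, and keep it flowing at 100 s⁻¹ for all thirty minutes. You will need 10 µL/min, or 0.3 mL plus dead volume. Film the last twenty minutes, outlining the thrombi repeatedly as they enlarge.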